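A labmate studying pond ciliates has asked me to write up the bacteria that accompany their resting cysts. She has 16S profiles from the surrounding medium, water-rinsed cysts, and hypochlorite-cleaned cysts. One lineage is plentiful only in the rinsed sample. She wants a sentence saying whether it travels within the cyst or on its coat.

I can only write "closely associated, with location unresolved," followed by its read shares with and without cleaning. It could be on the coat. However, in algae, bleaching can cut a genuine inhabitant from around a third of reads to a few percent, possibly by harming enclosed DNA or stripping away an abundant extracellular form. That knowledge is scanty and may not transfer to cysts, so we should look. I will suggest fluorescence in situ hybridization for this lineage, with an antisense control, checking confocal stacks in all three planes.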